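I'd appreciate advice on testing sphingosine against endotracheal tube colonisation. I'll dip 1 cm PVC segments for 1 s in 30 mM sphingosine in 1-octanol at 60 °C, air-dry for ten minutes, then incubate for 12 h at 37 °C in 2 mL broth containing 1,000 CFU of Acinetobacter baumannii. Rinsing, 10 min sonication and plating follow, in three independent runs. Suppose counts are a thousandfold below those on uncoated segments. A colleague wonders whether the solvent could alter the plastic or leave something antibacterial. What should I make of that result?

The obvious reading is that sphingosine prevents colonisation, but your colleague's concern is substantial. A one-second dip may change the PVC little, yet octanol boils at about 195 °C and will barely evaporate in ten minutes. Roughly 1 µL carried into 2 mL gives 3 mM, around the range that inhibits bacteria, with higher exposure at the surface. That could suppress your small inoculum, and uncoated segments do not control for it.

Include identically processed octanol-only segments, count bacteria in the broth too, and consider a volatile solvent such as ethanol. For now, the thousandfold reduction belongs to the whole treatment and cannot be credited to sphingosine.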